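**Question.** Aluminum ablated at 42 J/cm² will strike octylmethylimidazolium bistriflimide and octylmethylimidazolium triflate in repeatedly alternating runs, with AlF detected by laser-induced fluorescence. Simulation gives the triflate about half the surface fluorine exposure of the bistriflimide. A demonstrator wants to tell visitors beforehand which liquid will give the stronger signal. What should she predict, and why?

**Model answer.** Drift in the ablation plume could distort a comparison, but alternation spreads it over both liquids.

Predicting from exposure does lend one substance's behaviour to another, which misleads if they respond differently to the same input. Thus a chamber setting that safely warms one mouse strain can overheat a second. Anions do differ in this way: this triflate yields about a tenth of bistriflimide's AlF, well below the predicted half, so numerical forecasts need a measured response for each anion.

However, the demonstrator needs only the order. To overturn it, the anion effect would have to favour triflate, whereas it widens the gap already predicted. She should follow the exposure ranking and say that bistriflimide will be brighter.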